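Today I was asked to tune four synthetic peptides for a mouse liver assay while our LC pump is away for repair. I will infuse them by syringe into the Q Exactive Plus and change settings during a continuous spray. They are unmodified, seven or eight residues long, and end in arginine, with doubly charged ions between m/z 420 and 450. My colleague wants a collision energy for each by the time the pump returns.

Infusion changes how the peptides arrive, but the same ions enter the same collision cell. I should therefore expect the strongest fragments at a direct energy of 10-12. My habit would be to center the sweep near 21, the equivalent of normalized energy 27, but that is about twice what these ions usually need. They probably cleave so readily that the excess just breaks their fragments further.

I'll start at the floor of 10, average a stable stretch of scans, and move up in twos until intensity has obviously dropped. Returning to 10 afterward will reveal any spray drift. I'll plot the ten or so strongest fragments separately and together. If the traces only slope downward, I'll write "maximum at instrument limit, optimum possibly lower."

The expected range has little data behind it, so I'll believe my curves if one peptide wants more. Once the pump is back, we must find clean quantifiers in liver digest, reselect energies from their curves, check the qualifiers, and run triplicates against normalized energy 27.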